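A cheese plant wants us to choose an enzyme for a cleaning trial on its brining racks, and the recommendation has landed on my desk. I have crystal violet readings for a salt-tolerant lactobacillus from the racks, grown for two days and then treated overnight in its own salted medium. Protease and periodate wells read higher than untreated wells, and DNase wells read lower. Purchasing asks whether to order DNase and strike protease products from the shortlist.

The order depends on what those darker wells contain. I could easily tell the plant that protease feeds the biofilm, but absorbance combines attached mass with dye uptake per unit mass. Protease, like periodate, may leave a loosened, adherent layer that stains more heavily. That is only a possible explanation, so I need an independent measure.

I will repeat the treatments with complete buffer controls, checking the protease stock for dye-binding SDS. After subtracting the respective cell-free blanks, I will divide treated by control absorbance and measure confocal biovolume in parallel wells. Extra colour with equal or lower biovolume points to changed dye binding. Extra biovolume points to growth or better retention. Protease stays on the shortlist if it actually reduces biovolume.

The DNase decrease is believable, because DNA can hold together a two-day lactobacillus film and salt does not necessarily disable the enzyme. DNase is my provisional choice. Before anyone orders, I will also try a short exposure on washed films, since overnight treatment may partly have prevented further accumulation.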